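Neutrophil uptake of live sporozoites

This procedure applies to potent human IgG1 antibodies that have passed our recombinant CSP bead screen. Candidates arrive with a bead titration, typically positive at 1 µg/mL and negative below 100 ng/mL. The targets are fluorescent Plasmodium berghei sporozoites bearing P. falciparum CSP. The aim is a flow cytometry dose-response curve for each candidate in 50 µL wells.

1. Prepare final concentrations of 125, 25, 5, 1, 0.2 and 0.04 ng/mL. This choice matters most. Expect live parasites to respond at a few ng/mL, far beneath the bead detection limit. Screening doses probably overshoot and can kill sporozoites outright.
2. Dispense 10,000 parasites per well from a single source, because midgut sporozoites tend to be engulfed more readily than salivary gland ones.
3. Hold the volume constant, because antibody supply can become limiting. IgG molecules per parasite are approximately 4 × 10⁶ × ng/mL × µL ÷ parasite count, or 100,000 at 5 ng/mL here.
4. Incubate for 25 minutes at 37°C to coat the parasites. Add 10,000 neutrophils, centrifuge to bring them into contact, and incubate for a further 25 minutes.
5. Include no-antibody and N297G controls to establish background and Fc dependence.
6. Treat the first run as range finding, since the midpoint and plateau have not been established. Lower the series if everything is high, or raise it while watching viability if uptake has not leveled off.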